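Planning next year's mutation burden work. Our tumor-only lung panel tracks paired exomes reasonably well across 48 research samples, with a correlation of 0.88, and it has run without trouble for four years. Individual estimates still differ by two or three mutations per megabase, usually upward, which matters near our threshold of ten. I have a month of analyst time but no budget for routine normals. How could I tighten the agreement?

I'd spend the month on germline filtering and recalibration, since private inherited variants are the likeliest source of the upward bias.

1. Classify each counted panel call in your 48 samples as somatic, germline, artifact or inadequately covered by the paired exome. This shows where the excess arises.

2. Filter against current gnomAD exomes and genomes, plus any local population panel, starting at 0.01 to 0.1% in any well-sampled ancestry group. After four years, check which release you use, since older ones can lack even common alleles, which then count as mutations. The gain depends on your genome build and patients' ancestry, so annotate the same calls with both releases and use your pairs to check that the extra removals aren't somatic. Then try PureCN, which uses purity and copy number to identify remaining germline calls, though it struggles in very pure tumors.

3. Build an artifact blacklist from your four years of runs. Exclude driver hotspots too, because panels overrepresent them.

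4. Match counting rules across assays, including variant classes, a 5% allele fraction floor and callable coding bases as the denominator.

5. Regress exome burden on the cleaned panel estimate. Cross-validate the whole procedure, judging bias, absolute error and agreement at ten rather than correlation. Check errors by ancestry if possible, since underrepresented groups retain more germline calls.

Some scatter will remain. At ten mutations per megabase, a 1 Mb panel has a sampling standard deviation of about three. Including synonymous calls before calibration helps modestly, but I'd still report an indeterminate zone, perhaps 7 to 13, and save any occasional paired sequencing for those cases.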